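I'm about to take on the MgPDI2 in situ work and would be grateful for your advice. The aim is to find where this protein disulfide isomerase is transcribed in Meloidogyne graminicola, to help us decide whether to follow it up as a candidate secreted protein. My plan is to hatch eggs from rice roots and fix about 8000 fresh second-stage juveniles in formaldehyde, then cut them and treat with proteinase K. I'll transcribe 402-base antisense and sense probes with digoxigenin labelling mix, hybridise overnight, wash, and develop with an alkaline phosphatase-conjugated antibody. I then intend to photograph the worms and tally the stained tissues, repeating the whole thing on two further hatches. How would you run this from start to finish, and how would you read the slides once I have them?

The main thing to distinguish from expression is background from sticky probe, antibody or endogenous phosphatase, particularly at cut ends and on cuticle. To mislead you, it would have to mark the same internal organ across three hatches while sparing the sense-probe worms. That is unlikely with matched probe amounts and development times. Cross-hybridisation to another PDI would escape the sense control, but needs substantial sequence identity, so check your 402 bases against the genome and wash stringently.

I would keep everything RNase-free and fix clean, fresh juveniles in about 2% buffered formaldehyde overnight at 4°C, followed by a few hours at room temperature. Cut until most are in two or three pieces. Pilot proteinase K at around 0.5 mg/mL for 20 to 30 minutes, then permeabilise with cold methanol and acetone and rehydrate. Check probe integrity and labelling, split the worms between antisense, sense and no-probe tubes, and include a known gland transcript if available. Prehybridise, then hybridise overnight in 50% formamide buffer at roughly 50 to 55°C. Wash in SSC, treat with RNase A and finish with warm, low-salt washes. Block, add antibody, wash and develop with NBT/BCIP, stopping matched tubes together.

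Photograph with DIC optics and score only fragments in which the relevant organ is present and near enough to a cut for reagents to enter. Look for purple cytoplasmic staining with anatomical boundaries. In Meloidogyne, the oesophageal glands lie behind the median bulb and overlap the intestine, so identify these carefully.

Your plan is sound, and reproducible antisense-only staining can be read as the site of transcription. Gland staining, most plausibly subventral at this stage, would justify follow-up. Since PDIs also work inside the ER, check for a signal peptide and retention motif, then test secretion by immunolocalisation. Staining only elsewhere would lower its priority, while blank slides without a working positive control would be uninformative.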